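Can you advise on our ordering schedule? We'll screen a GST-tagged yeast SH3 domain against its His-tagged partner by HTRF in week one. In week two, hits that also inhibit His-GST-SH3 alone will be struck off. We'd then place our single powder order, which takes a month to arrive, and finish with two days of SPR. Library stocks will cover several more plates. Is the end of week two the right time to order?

Your order will make permanent a cut based on an assay that still includes the target domain. Leaving out a partner abolishes the interaction, but compounds can go on binding the protein that is left. If that binding affects the signal, real hits become indistinguishable from interference.

For you, this means that SH3 ligands could be struck off in week two and never bought. SPR would then examine only the leftovers, and you might decide that the library held nothing for this domain. I can't say that an SH3 fusion will behave this way. The warning rests on slender evidence from GTPase assays, and the proposed cause, a change in association among GST-paired molecules, hasn't been demonstrated. It is cheap to check before you commit, though.

Order after one more set of plates, and treat the week-two inhibitors as live hits until then, because acting on His-GST-SH3 doesn't make them artefacts. Obtain His-tagged GST now. In week three, use your library stocks for dose responses on it, on His-GST-SH3 and on the primary pair, holding the two controls to the same concentration, buffer and antibodies. Strike off whatever inhibits His-GST at similar doses to the primary pair. Then order the rest, including those that inhibit His-GST-SH3, and use the month's wait to prepare GST-free SH3 domain so that SPR can test their binding directly.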